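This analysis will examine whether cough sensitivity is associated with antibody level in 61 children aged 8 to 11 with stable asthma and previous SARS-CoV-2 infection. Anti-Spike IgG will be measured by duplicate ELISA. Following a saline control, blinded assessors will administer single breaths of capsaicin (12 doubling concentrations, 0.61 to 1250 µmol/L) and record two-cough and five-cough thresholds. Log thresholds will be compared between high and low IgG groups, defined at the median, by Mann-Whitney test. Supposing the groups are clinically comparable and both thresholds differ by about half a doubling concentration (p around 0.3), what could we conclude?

The first thing I would weigh is the median split, which treats children just either side of the cut as different and those far apart within a group as alike. For a roughly linear relationship, that costs about as much information as losing a third of your sample. It could blur a weak association, but a strong, steady trend should still separate the two halves. Hiding a large effect would take something like a U-shaped relationship or one confined to a few extreme children, and nothing here suggests either. A Spearman correlation using continuous IgG is a useful companion analysis, though I would expect it to tell much the same story.

Precision sets the limit on your wording. A difference of half a doubling concentration at p around 0.3 implies a standard error of roughly half a doubling. As a rough guide, the 95% interval would run from half a doubling in the opposite direction to one and a half in the observed direction. That includes no difference, but also a twofold difference in threshold. Agreement between the two-cough and five-cough thresholds adds little, because both come from the same challenge.

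You could conclude that there was no detectable association between anti-Spike IgG level and capsaicin cough sensitivity in these children. The observed difference, about 1.4-fold, is smaller than one dose step and compatible with chance. Report it with its confidence interval, noting that a large difference is unlikely while a modest one remains possible. Since all the children had been infected, the result does not address whether infection itself alters cough sensitivity.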